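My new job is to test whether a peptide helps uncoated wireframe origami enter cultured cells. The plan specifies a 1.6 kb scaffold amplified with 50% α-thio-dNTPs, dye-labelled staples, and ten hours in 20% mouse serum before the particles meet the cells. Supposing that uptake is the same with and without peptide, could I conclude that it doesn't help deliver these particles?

The conclusion leans on a preparation step run at one high setting. Benefits often level off while side effects keep growing, so the high setting may supply little working material. Gourd seeds soaked in bacteria carrying a silencing vector behave this way: a dense suspension silences fewer seedlings than a dilute one, possibly because it stresses them.

My equivalent of that dense suspension is the nucleotide mixture. Both samples would be largely misfolded or degraded, so I could be comparing dye on debris and rejecting a good peptide.

I couldn't draw that conclusion, then. Serum survival is highest at about 15–20% α-thio-dNTPs, roughly double that of unmodified particles at ten hours. PCR tolerates much more, but folding is impaired at 35% and poor at 50%, perhaps through weaker pairing. Adding staples makes no visible difference. I'll make the scaffold with 40 µM thio and 160 µM normal nucleotide for each base, confirm folding by microscopy, and measure serum survival by FRET before interpreting uptake.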